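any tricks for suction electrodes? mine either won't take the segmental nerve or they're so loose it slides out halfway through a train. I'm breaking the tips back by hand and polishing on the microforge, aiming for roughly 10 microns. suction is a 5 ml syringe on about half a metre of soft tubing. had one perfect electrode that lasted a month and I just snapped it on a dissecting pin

Most likely it's the opening, since hand breaking gives variable, slanted tips and a couple of microns changes the grip. Ten microns is about right for a cut end, but a loop usually needs nearer 15.

1. Pull a batch, score each taper with a ceramic tile or another pipette, and snap it square. Discard slanted ones.
2. Polish in short bursts to inner diameters of about 8, 10, 12 and 15 microns, then try them all on one fillet. If the snapped tip survives anywhere, measure it.
3. Check for leaks by blocking the tip end, pulling the plunger and seeing whether it springs back. If the nerve enters snugly and then creeps out, reseal the holder gasket and connections.
4. Swap to a 1 ml syringe and stiff, narrow tubing, with a three-way stopcock to hold suction. Your present setup is springy and hard to control.
5. Leave the nerve long, draw in a good length and keep some slack so contractions can't tug it out. If the tip is loose, suck in a loop to fill it.

If it only slips during trains, pin the fillet tighter and lower the calcium if the experiment allows. Rinse good electrodes with distilled water after each session, keep two spares, and push your pins low on the approach side.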